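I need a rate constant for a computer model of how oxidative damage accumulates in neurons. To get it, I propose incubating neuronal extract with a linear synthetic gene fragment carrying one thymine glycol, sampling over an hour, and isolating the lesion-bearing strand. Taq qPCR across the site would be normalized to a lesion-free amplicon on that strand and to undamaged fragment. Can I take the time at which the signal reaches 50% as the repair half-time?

Only after removing the signal from unrepaired DNA. In a synthetic hairpin, thymine glycol lets appreciable signal through with ordinary primers, while a primer ending one base past it (+1) suppresses amplification more strongly, up to around 50-fold. Similar leakage from your fragment would shorten the apparent half-time, and your model would accumulate too little damage.

First compare equal damaged and undamaged inputs using primers ending several bases short and at −1, 0, +1 and +2. Use non-proofreading Taq with touchdown cycling. Keep the primer giving the largest normalized gap and good undamaged amplification.

For each time point, take test minus reference threshold cycle and subtract the undamaged control's difference to get ΔΔCt. Calculate f = 2^(−ΔΔCt), then repair = (f − b)/(1 − b), where b is untreated damaged DNA's f.

"Can I count on the +1 primer working with my fragment?"

No, its advantage could change with the sequence or mix. If all five gaps are small, check lesion purity, proofreading activity and complementary-strand carryover, then try enzymatic cleavage at the lesion. Otherwise, use the winner and fit your rate to the corrected fractions.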